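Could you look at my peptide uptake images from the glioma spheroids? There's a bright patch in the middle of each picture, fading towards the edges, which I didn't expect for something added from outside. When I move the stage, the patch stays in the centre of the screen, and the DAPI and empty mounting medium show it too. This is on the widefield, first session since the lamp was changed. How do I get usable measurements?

The patch is uneven illumination, most likely from a misaligned new lamp, since it stays put on screen and appears in blank medium.

1. Have the lamp centred and the collector lens focused using a uniform fluorescent slide. Check that the field diaphragm is open and any light guide is fully seated.
2. After warm-up, average about 20 fields of uniform dye for each channel and objective to make a flat image. Take dark frames with no light.
3. Subtract the dark from both sample and flat, then divide the sample by the flat normalised to its mean.
4. Confirm that one spheroid measures the same centrally and near a corner.

Reimaging is best. To rescue existing unsaturated images, collect flats before anyone adjusts the lamp.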